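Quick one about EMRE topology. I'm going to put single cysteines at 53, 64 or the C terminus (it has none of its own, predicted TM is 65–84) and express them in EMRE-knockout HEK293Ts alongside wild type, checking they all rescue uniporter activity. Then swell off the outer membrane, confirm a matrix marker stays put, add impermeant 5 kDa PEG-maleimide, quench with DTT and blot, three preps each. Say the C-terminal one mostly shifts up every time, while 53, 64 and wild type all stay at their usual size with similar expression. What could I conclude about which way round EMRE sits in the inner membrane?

Residue 64 sits right at the edge of the predicted helix, and EMRE packs against MCU, so a cysteine there or at 53 could miss a 5 kDa PEG through burial in the complex. That would matter if you were arguing from the negatives alone. Here, though, the orientation comes from the positive result, and burial can't create a shift. With the inner membrane intact, a mostly labelled C terminus must face outward, and unshifted wild type ties the label to your cysteine. For 53 and 64 to be outside too, but hidden, the helix would have to fail to cross the membrane, which is a poor fit for a lone 20-residue hydrophobic segment in an integral channel subunit.

So you could conclude that EMRE has its C terminus in the intermembrane space and, with one crossing at roughly 65–84, its N terminus in the matrix. The lack of labelling at 53 and 64 agrees with that, and rescue of uptake supports this being the orientation of the working protein.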